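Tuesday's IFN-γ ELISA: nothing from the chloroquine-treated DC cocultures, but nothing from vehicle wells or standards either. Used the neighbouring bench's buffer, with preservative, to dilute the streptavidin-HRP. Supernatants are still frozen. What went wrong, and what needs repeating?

The preservative was probably sodium azide, which inhibits HRP. Blank standards mean detection failed, so the plate says nothing about chloroquine, and only the ELISA needs repeating.

Check the buffer's label, then dilute streptavidin-HRP in both that buffer and fresh azide-free diluent, and add a little of each to TMB. Strong blue only with fresh diluent confirms it. If neither develops, try new TMB, then new conjugate. If both do, check the antibodies and standard.

Repeat on a newly coated plate, diluting the HRP in kit diluent or azide-free PBS with 1% BSA. If supernatant is scarce, get a working standard curve first. Thaw samples on ice and aliquot the remainder.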